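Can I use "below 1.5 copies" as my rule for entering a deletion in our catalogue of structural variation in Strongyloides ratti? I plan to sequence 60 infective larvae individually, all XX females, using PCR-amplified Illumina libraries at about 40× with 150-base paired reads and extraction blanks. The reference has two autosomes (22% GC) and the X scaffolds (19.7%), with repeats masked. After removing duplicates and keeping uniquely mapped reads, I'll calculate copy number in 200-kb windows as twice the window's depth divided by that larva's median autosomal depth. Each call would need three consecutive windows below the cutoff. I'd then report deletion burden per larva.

At 40×, a 200-kb window holds about 27,000 read pairs before masking, so counting noise is below one percent. A cutoff of 1.5 copies requires a 25 percent fall in depth, and a heterozygous deletion gives 50 percent. Even if duplicates from a tiny larva cost nine-tenths of the reads, chance would hardly ever cross that line.

What else could lower depth by a quarter? All the larvae are XX, so ordinary sex dosage cannot. Masking is manageable when depth is averaged over callable bases, and foreign DNA mostly reduces coverage everywhere, which the ratio cancels.

Base composition does not cancel. The X is only 2.3 percentage points below the autosomes in GC, but both lie in the very AT-rich range where PCR recovery can fall steeply. If X fragments amplified just 2.5 percent less per cycle, twelve cycles would leave them at about 74 percent of autosomal abundance, or 1.48 apparent copies. That efficiency is illustrative, but it shows how little bias is needed. Results differ between labs on whether such a small GC difference really depresses X depth this much. Unusually AT-rich autosomal regions face the same risk.

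Would the existing safeguards catch it? Removing duplicates can soften the distortion but cannot restore fragments never sequenced. Blanks reveal contamination only. Three consecutive windows protect against independent noise, whereas neighbouring windows often share composition and would sink together. Because amplification varies with input and extraction quality, apparent deletion burden could end up ranking library quality.

Comparing larvae is not enough by itself either, since a poorly amplified library could look like an individual with private deletions. Normalising the X to its own median would remove its overall offset but leave the local biases.

So don't apply the cutoff to the ratio as currently defined. Fit depth against fragment GC separately for each larva, using autosomal sequence that spans the X's composition, and calculate copy number as twice observed over expected depth. Then apply your three-window rule, cataloguing runs that stay below 1.5 against flanks near two, and discarding those that the correction restores.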